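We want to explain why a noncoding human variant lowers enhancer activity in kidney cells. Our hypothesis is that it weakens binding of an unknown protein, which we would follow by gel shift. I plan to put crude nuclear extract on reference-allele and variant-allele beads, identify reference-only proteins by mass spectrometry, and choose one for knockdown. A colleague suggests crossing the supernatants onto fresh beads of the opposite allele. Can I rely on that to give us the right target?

Your control differs by a single allele, so it may well retain some of the protein you want. After one pass, a reference-only rule could then delete the answer and leave you choosing knockdowns from a long list of background proteins.

Crossing addresses that leak because the stronger-binding beads remove much of the factor before the extract meets the final control beads. It can identify the fly factor Elba from prefractionated extract. Whether it will carry over to your crude human extract, or improve on one pass there, is uncertain, so let a pilot decide.

1. Confirm by gel shift that the activity prefers the reference allele.
2. Adjust the extract to 0.15 M KCl, add 15 µg/mL poly(dI-dC), and halve a small portion.
3. Incubate the experimental half with variant beads and the control half with reference beads for an hour. Save both supernatants.
4. Move the experimental supernatant to fresh reference beads and the control supernatant to fresh variant beads, keeping bead volumes equal between rounds.
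5. Wash all four sets with increasing salt, elute with 1 M KCl, and compare by gel shift and silver stain. The first-round eluates represent your original design.

For a full-scale cross, start with about 60 µL of beads per 6 mL, loading successive 1 mL portions for an hour each, and use about 33 µL per side in round two. Before mass spectrometry, check that the reference eluate is active and the control nearly or wholly inactive.

Subtract control proteins and rank the remainder by spectral count. Test the leaders on both alleles, together as well as singly, since a complex may need every subunit to bind. Verify the native complex by oligonucleotide competition and antibody supershift before any knockdown.

Commit your main batch to crossing if the pilot reduces background or control activity while preserving most reference activity. Otherwise, run one pass and keep strongly reference-enriched proteins even when they appear in the control.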